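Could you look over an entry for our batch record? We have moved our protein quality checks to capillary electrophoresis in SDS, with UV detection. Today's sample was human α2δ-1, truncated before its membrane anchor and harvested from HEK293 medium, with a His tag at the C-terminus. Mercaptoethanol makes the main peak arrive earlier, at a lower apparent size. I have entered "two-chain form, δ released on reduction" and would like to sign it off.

Change the entry to "processing not established". This construct can migrate faster after reduction, by about 20 kDa on slab gels, while mostly uncleaved, and your capillary also measures mobility.

Blot reduced and unreduced aliquots for His. Signal in the reduced main band means that δ is still attached. Then compare desalted aliquots, with and without reduction, by MALDI-TOF. Cleaved protein should lose roughly 11 kDa plus glycans. If both tag and mass stay, record "mostly single-chain". If the results disagree, repeat with denaturing reduction, since surviving disulphides can conceal cleavage.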